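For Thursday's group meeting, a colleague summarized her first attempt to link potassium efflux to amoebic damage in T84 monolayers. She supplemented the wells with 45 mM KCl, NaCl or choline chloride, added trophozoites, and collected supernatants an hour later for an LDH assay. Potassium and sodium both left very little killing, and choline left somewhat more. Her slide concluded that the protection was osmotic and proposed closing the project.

The conclusion goes beyond what this plate can show. Both comparison salts can be protective, and 45 mM may put sodium and potassium near the bottom of their curves. Her result fits equal potency, but it also fits potassium working at a severalfold lower concentration. Nor does it establish osmosis, because the controls might affect potassium channels.

The essential revision is to go lower. She should serially halve each salt from 50 to around 1.5 mM and add a potassium sulfate series supplying the same potassium. Every dose needs an unchallenged partner well for background subtraction and exclusion of injurious conditions. After scaling to killing without supplement, she should fit an inhibition curve for each salt, estimating its plateau, slope and midpoint (IC50).

The deciding quantities are the sodium and choline IC50s divided by the KCl IC50. Confidence intervals wholly above one, together with matching potassium curves, would overturn her nonspecific reading.

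In that event, she can work near the geometric mean of the IC50s for KCl and the most potent control, and silence T84 channels to separate host effects from effects on the amoebae.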